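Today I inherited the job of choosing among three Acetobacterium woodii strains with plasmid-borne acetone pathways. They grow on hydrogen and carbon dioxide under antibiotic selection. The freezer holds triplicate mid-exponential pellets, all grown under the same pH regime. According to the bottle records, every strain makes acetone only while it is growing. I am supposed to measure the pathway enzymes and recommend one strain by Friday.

Do I need later pellets? I would if production continued into the plateau, because strains with similar early enzyme levels can separate by then, and selection does not guarantee sustained plasmid expression. In that case I would put my one harvest in early stationary phase.

But these strains make acetone only during growth, so the frozen pellets already cover the period that counts. I'll use them, quantify the enzymes against peptide standards, and compare pathway totals per microgram of soluble protein. Then I'll confirm my choice against final titers.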